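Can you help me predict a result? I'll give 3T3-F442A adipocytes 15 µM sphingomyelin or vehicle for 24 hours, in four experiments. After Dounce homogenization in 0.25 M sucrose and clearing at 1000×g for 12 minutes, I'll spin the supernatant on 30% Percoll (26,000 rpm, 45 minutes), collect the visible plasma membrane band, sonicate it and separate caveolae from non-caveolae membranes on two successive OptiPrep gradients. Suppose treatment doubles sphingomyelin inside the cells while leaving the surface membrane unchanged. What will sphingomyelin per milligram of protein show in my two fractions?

The Percoll band is enriched in plasma membrane but can carry some Golgi, endosomal and ER membrane, so part of the intracellular increase could appear in your surface fractions. To matter, those membranes would have to supply a substantial share of a fraction's sphingomyelin. Even a 25% rise would require them to supply a quarter of it before treatment.

That is unlikely here. The first spin removes nuclei, Percoll separates most mitochondria and lysosomes from your band, and ER is poor in sphingomyelin. Golgi and endosomes contain more, but should be minor components against the sphingomyelin-rich plasma membrane. As a rough estimate, if contaminants made up 10% of the protein and carried half as much sphingomyelin per milligram, doubling their content would raise the reading by about 5%, within ordinary variation between preparations.

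Expect sphingomyelin per milligram of protein to be essentially the same in treated and vehicle cells in both fractions, with caveolae several times richer than non-caveolae membranes in each group.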